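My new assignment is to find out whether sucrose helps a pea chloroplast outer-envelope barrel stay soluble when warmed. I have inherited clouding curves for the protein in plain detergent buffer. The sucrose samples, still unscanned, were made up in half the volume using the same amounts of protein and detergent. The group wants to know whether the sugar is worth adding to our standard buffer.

I should compare the buffers at identical protein and detergent concentrations, on the same ramp. Halving the volume preserved the ratio but doubled both, which can delay clouding without any sugar. Even abundant detergent may protect further when increased, enough to outweigh the added protein.

That is unestablished for this plant barrel, so in plain buffer I will vary protein fivefold with detergent unchanged, and separately vary both eightfold together. Their midpoints may move in opposite directions. I will then test sucrose at one dilute, folded condition that gives a full transition.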